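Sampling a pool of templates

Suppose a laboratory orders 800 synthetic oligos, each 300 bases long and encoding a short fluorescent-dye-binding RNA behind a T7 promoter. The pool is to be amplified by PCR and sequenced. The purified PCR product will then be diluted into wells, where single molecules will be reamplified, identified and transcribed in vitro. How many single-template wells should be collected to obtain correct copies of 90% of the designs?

A coverage forecast needs the frequencies of the material that is actually sampled. When a pool of oligos this size is cut, ligated into a plasmid and heat-shocked into E. coli, its frequencies become less even, sometimes severely, and a forecast from the PCR product is only a best case. Recovering most designs as clones therefore calls for sequencing the plated transformants.

Here, however, the wells receive molecules straight from the PCR product. No cloning lies between the material sequenced and the material sampled, so the amplicon frequencies are the right ones. Proceed in the usual way.

1. Sequence the same batch of amplicon that will be diluted, with as little additional PCR as possible. Read deeply enough that rare designs have useful counts.

2. Assign reads to designs. Divide each design's count by the total to obtain its frequency, p. Keep all 800 designs in the table, giving undetected ones a frequency of zero.

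3. Estimate u, the fraction of single-template wells that will give a correct, usable product, allowing for synthesis errors and failed reactions. Take care not to count sequencing errors as faults in the templates.

4. For n single-template wells, calculate each design's chance of being recovered at least once as 1 − (1 − up)^n. Average this over all 800 designs to obtain the expected coverage.

5. Increase n until the average reaches 0.90. For a margin against bad luck, simulate repeated draws and choose an n at which nearly all runs recover at least 720 designs. If fewer than 720 are detected in the amplicon despite deep sequencing, replace the pool.

6. Convert n into wells dispensed. At a mean loading of m molecules per well, the fraction holding exactly one is m × exp(−m), so divide n by that fraction.

Dispense the number of wells that this amplicon calculation gives.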